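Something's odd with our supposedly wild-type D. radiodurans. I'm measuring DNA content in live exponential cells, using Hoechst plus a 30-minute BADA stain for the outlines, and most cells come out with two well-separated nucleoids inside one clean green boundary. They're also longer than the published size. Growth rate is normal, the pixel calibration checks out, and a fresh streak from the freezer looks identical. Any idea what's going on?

You're most likely counting a normal pair as one cell. D. radiodurans grows as diads, and a 30-minute BADA pulse labels the outer wall while leaving septa essentially dark, even growing ones. That explains both the two nucleoids and the extra length.

1. Add Nile Red at about 1 to 5 µg/mL for ten minutes and take a z-stack. It diffuses through membranes and reveals the septa, which longer BADA labeling may still miss.
2. Inspect the red channel alone. A complete partition between the nucleoids means two cells, while a partial one means division is still underway.
3. Resegment using those partitions. Lengths should approach published values, and DNA per cell should roughly halve.

Your existing measurements of these objects remain usable as values per diad.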